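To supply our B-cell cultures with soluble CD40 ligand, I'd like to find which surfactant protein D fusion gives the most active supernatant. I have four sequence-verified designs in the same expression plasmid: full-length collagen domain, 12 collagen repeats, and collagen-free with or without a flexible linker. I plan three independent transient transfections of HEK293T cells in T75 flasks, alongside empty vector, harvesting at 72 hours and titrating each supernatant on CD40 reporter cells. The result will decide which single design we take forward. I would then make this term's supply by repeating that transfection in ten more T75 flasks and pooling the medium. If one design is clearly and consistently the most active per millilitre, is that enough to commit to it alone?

Activity per millilitre combines secretion, assembly and potency, so this screen will not show which protein is best molecule for molecule. The intended product is supernatant, however, and a design that wins through better secretion is still useful. Normalising to protein concentration would remove part of what needs measuring.

A lucky transfection could produce a false winner, but the shared plasmid and three independent repeats address that. Titration guards against reporter saturation, and the empty vector reveals any activity from conditioned medium itself.

Small expression screens can also mislead when production moves to another host, a stable line, a larger vessel or a purification step. None of those changes occurs here. Ten more T75 flasks reproduce the conditions under which the winner was chosen, and pooling averages out variation between flasks.

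The remaining change is from reporter cells to B cells. The designs may assemble differently, and a sensitive reporter may be more tolerant of poorly clustered ligand, so the size of the advantage need not carry over. Both cell types nevertheless signal through CD40 clustering, and a reversal is most plausible between close competitors, whereas the proposal requires a clear lead across titrations. Some risk remains, but its cost is limited. Production takes ten flasks and a three-day incubation, which is less than the fifteen-flask screen, and inadequate stimulation would show in the first B-cell cultures while the other plasmids remain available. A separate B-cell comparison would take about as long as replacing the batch.

The screen thus measures the material that will be used, made exactly as it will be supplied. If one design is clearly and consistently the most active per millilitre, commit to it and make the pooled supply as planned.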